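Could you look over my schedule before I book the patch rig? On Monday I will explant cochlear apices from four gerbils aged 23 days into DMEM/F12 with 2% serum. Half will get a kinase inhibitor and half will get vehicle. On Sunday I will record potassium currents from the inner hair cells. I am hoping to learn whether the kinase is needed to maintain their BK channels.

Your cells should last, since they stay recordable for at least eight days, but by Sunday even the vehicle group will probably lack BK. In ordinary medium it disappears around day 5, while the immature inward rectifier I_K1 returns, approaching 100 pA by day 8.

Bring both groups to about 40 µM free calcium using roughly 2.2 mM HEDTA, and verify the concentration. This endolymph-like level opens more transducer channels at rest, helping sustain BK. The timings come from sparse data, so check your vehicle cells against freshly dissected ones before interpreting the inhibitor.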